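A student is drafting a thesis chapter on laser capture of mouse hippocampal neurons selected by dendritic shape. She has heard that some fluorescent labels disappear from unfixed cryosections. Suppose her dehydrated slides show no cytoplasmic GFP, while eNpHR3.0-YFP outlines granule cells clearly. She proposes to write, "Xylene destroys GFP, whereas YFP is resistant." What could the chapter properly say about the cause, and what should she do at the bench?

Images like these come from tissue that has been frozen without fixation, thawed onto a slide, dried, and passed through ethanol and xylene. The final picture reflects all of those steps, so it cannot single out one of them.

**1. Can she attribute the surviving signal to YFP being tougher?**

No. The signal survives because the fluorophore is fused to a transmembrane protein. The same contrast appears when the fluorophore is held constant: in dried, frozen and thawed HEK293 cells, free mCherry disappears and ChR2-mCherry remains visible. She should not extend this to every membrane anchor. Retention holds for a few multipass proteins, whereas lipid-anchored farnesylated GFP is lost from brain sections prepared like hers.

**2. What can she say about why GFP disappears?**

She can state the loss firmly and offer leakage as its likely explanation. Her slides would give her no grounds to blame xylene. Suitable wording would be: "Fusion to a transmembrane protein preserved the signal. Soluble GFP was undetectable, probably having leaked through damaged membranes, although the responsible step could be freezing, drying or time spent thawed."

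**3. How should she check the result and proceed?**

First, she should confirm GFP expression in tissue perfused with paraformaldehyde before freezing, and troubleshoot expression and imaging if that is dark too.

Next, she should cut adjacent 10–12 µm sections from freshly embedded tissue onto glass. One set gets five minutes of air-drying, 30 seconds each in 75%, 95% and 100% ethanol, and one minute in xylene. The other is barely warmed onto precooled slides, kept frozen, and moved rapidly through 70%, 95% and 100% ethanol and xylene. That second procedure can preserve diffuse EGFP in somata, and she should credit any improvement to the procedure as a whole.

Her selection requires dendrites, so she should capture using eNpHR3.0-YFP, with about a tenth of granule cells labeled.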